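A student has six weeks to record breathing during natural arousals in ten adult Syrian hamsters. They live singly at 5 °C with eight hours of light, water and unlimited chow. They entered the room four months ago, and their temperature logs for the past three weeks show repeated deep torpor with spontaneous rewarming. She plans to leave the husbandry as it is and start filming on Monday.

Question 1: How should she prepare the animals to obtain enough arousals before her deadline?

Answer: She should keep the present housing and feeding and begin on Monday. The logs show that the hamsters are already cycling, so her six weeks are available for recording.

Question 2: When would unlimited food threaten such a deadline?

Answer: It would do so if the animals were only now entering the cold. Well-fed Syrian hamsters take around three months to begin hibernating. With specific approval, animals weighing 115–135 g can instead receive three weeks of cold and short days, followed by daily rations of 10 g, 5 g and then 3 g, bringing onset to about one month. Her animals have finished the wait, so restriction would add risk without saving time.

Question 3: What should she monitor while filming?

Answer: She should log core temperature at least every 90 minutes and count only bouts that end in spontaneous rewarming. She should also observe each torpid animal's breathing for about five minutes daily, follow the agreed weight-loss and bout-length limits, and call the veterinarian immediately if breathing is undetectable.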